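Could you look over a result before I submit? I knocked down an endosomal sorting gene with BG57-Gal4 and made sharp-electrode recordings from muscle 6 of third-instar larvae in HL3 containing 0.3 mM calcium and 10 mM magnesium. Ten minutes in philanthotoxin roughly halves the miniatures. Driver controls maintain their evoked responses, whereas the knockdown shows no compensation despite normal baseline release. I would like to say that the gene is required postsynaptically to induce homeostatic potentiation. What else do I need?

You need recordings at 1.5 mM calcium before making that claim. Muscle knockdowns can look exactly like yours and still compensate at physiological calcium. The evidence is limited to one endosomal pathway, so yours could go either way.

Keep magnesium at 10 mM and repeat all four groups under two-electrode voltage clamp, as large voltage responses can conceal a deficit. Take mean evoked over mean miniature amplitude as quantal content. With your degree of block, full compensation means twice the untreated value for that genotype. Check whether baseline release still matches controls. If potentiation returns, fill in 0.5, 0.7 and 1.0 mM.

To address induction, give the toxin at 0.3 mM, replace the bath with 1.5 mM saline and record without delay. Also record the knockdown in a GluRIIA background at both concentrations.

If both tests reveal compensation in high calcium, your paper should describe calcium-sensitive expression. If only controls ever compensate, write "required from 0.3 to 1.5 mM" and leave the stage open.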